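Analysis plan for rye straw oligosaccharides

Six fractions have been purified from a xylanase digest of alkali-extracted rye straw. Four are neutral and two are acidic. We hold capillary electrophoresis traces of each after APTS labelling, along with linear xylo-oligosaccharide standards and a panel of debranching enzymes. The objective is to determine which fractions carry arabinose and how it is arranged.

Assignments will rest on parallel GH62 and GH51 digests. GH62 alone could miss arabinose wherever an adjoining xylose bears arabinose or glucuronic acid, and this resistance can survive prolonged incubation with excess enzyme.

Because the supporting evidence is narrow and reports conflict, we will first test both enzymes on known isolated and adjacent substitutions. Each fraction will then be divided into untreated, GH62 and GH51 aliquots. A substrate with isolated arabinose will accompany every run as an activity control.

Cleavage will be scored against the untreated trace, since branched sugars do not migrate by residue count.

- A shift with both enzymes will suggest isolated arabinose.
- A shift with GH51 only will suggest crowded arabinose.
- No shift will suggest absent or capped arabinose. We will then try a GH3 xylosidase known to remove xylose caps, recognising that crowding might block it too.

Fully debranched products must migrate with the expected linear standard. Positions and linkages will be reported only after tandem mass spectrometry or NMR.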